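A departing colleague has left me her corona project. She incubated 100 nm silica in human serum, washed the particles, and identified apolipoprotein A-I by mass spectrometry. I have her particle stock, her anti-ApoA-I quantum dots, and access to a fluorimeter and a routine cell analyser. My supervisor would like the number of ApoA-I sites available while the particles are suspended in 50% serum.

The words that matter are "in 50% serum". Washing removes the loose outer proteins thought to cover these sites, so staining in buffer could give a count ten to twenty times too high. Removing free ApoA-I will not close the gap. I should plan for a fifth to a twentieth of the buffer fluorescence, and make sure the low end beats background. Few proteins underpin that estimate, so mine needs its own measurement.

Can the analyser see these particles? It cannot do so singly, so I need a swarm in every event. I'll raise the concentration until side scatter separates from the blank. Polystyrene this size needs around 10¹²/mL, and silica scatters less. Probe in particle-free medium will define my thresholds. After that, concentration, flow rate and gains must stay put.

Next come two probe series, one in buffer and one in 50% depleted serum. Each gets an hour of shaking at 37 °C and goes straight onto the instrument unwashed. After subtracting background, I'll fit mean fluorescence against probe concentration c as F = Fmax·cʰ/(Kʰ + cʰ). K marks half saturation, h is the slope, and Fmax is what I compare.

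For counts, I'll run washed, stained particles through both instruments, with standards from the same dot batch. Assuming roughly one antibody on each dot, saturated dots per particle give average available sites.

How will I explain a drop? Serum first, then washing and buffer staining, should restore the signal if ApoA-I stays attached. Otherwise I'll look for exchange or extra adsorption on a gel. Buffer staining first, then washing and reading in serum, should preserve it if the optics are sound. Two passes point to hindered binding, provided an assay shows too little free ApoA-I to compete. Screening by loose proteins would still be an inference.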